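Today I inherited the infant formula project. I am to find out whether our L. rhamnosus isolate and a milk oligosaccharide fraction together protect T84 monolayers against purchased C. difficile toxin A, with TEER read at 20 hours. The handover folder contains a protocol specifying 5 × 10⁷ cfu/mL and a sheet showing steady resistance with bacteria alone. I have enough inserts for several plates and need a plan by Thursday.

First I must titrate the inoculum with toxin present, centering on 10⁵ cfu/mL. The inherited dose is in the range where joint protection can disappear. That reassuring sheet settles nothing, because an excess may only lower TEER once toxin arrives.

I'll cover 10³ to 10⁸ in tenfold steps, with and without the fraction, at a concentration that protects under 10% by itself. Optimizing the bacteria alone would probably steer me far too high.

MRS broth is protective, so I'll wash it off and keep 20% MRS as my reference. Treatments go directly on the cells two hours before a toxin dose that leaves about a fifth of baseline TEER.

With R as final over baseline TEER, percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin). I want the inoculum where the mixture beats the summed single treatments by most.

If wells approach pH 5, I'll check viability and an acid-matched control, but add no buffer, which might weaken protection. Since 10⁵ rests on little evidence, I'll confirm my own peak on a fresh passage.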